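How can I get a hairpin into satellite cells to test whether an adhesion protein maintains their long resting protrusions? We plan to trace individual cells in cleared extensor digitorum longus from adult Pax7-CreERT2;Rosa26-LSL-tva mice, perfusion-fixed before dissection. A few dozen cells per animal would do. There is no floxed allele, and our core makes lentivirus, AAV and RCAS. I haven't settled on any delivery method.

Best answer: Retraction during dissection is the usual fear, but fixing beforehand takes care of that.

Your targets are in a state that your most selective tool disfavors, yet you need only a few of them. People tend to round "inefficient" down to "impossible", and then either abandon the tool or alter the specimen to suit it. Here TVA directs RCAS to satellite cells, but the vector prefers dividing ones. Rejecting it would waste that targeting, while injuring the muscle to help it would make protrusions retract in controls too, hiding your phenotype.

In fact, repeated intravenous doses of concentrated RCAS can transduce enough satellite cells for a knockdown experiment with no injury, perhaps because avian retroviruses rely less strictly on mitosis than murine leukemia virus does. The evidence is thin and labs disagree, so pilot it. Count labeled cells among all Pax7+ cells, include TVA-negative mice, and give EdU during dosing to see whether you are selecting dividers.

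Order RCASBP(A) with CMV-mCherry and a U6-driven hairpin, plus a scrambled stock. Wait three days after tamoxifen, inject the tail vein daily for three days, and perfuse three weeks after the last dose. Labeled control cells should be over 95% Pax7+ and under 5% MyoD+. Trace only red cells and confine your claims to them. Score MyoD and red fibers in both groups too, since an increase would suggest that shortened protrusions come with a broader loss of quiescence.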